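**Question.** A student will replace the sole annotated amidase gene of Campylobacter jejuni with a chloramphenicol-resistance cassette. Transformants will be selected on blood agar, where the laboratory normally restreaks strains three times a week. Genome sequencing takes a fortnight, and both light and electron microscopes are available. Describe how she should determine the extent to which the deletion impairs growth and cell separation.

**Model answer.** Verification takes time, during which the thing being verified goes on reproducing. Any adaptation in that period changes the phenotype before it has been recorded.

A fortnight here means six restreaks. This mutant can lose much of its growth and chaining defect in about five, so waiting could make an important enzyme appear minor. How this happens is unknown, and sequencing may find no suppressor to warn her.

She must therefore measure fresh isolates and compare them with their descendants, even if the genomes look clean. She should freeze several independent transformants, including small or sticky ones, and record plate growth, texture and chain lengths at once. Gentle light microscopy is best, because clumping can exclude long chains from electron micrographs. After six passages of mutants and parent, she should compare early and late stocks side by side, looking especially for loss of the longest chains. If the phenotype has eased, she should report both states, treating the earliest as the best measure of the deletion's effect.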